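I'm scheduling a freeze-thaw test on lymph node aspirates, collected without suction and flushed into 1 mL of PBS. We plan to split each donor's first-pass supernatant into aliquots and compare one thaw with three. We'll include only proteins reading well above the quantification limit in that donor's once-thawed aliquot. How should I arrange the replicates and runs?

You are diluting a tiny specimen heavily, which lets uneven collection pass for biological variation or hide analytes altogether. In node profiling, that is a reason to prefer second passes, which seem to recover protein better than first ones. But to mislead you, it needs a comparison between separate collections, or a target near the detection limit. You compare each tube with itself, for proteins comfortably in range, so the amount collected cancels in the ratio.

Go ahead with the first passes. Prepare three aliquots per condition, do the extra cycles beforehand, and give them all their final thaw together. Run each donor's set on one plate, and treat donors as your independent replicates.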